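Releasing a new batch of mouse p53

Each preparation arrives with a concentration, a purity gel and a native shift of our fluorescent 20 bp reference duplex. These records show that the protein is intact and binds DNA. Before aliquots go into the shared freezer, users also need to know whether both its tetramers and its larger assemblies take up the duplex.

1. Bind the probe, then fix with 0.025% glutaraldehyde for 20 minutes. This keeps DNA with p53 in SDS, despite the reagent's poor reaction with duplexes.
2. Load without heating, since heat might release the probe.
3. Run SDS-PAGE at 4°C, because native shifts cannot size the assemblies.
4. Scan for fluorescence, then stain and overlay. Dye at about 260 kDa and higher marks loaded tetramers and their multiples, whereas stain alone shows only assembly.
5. Record which bands carry dye. Do not report percentage activity, because the share of DNA retained is unknown.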